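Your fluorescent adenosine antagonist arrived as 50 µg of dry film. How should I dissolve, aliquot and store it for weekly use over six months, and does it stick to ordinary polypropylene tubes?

Dissolve it in anhydrous DMSO in the original vial. Let the vial reach room temperature before opening, spin briefly, add the DMSO and vortex well, rinsing the walls to recover the whole film. For a 100 µM stock, the volume in µL is 500,000 divided by the molecular weight on the label, so a 1,000 g/mol ligand needs 500 µL. Choose 1 mM instead if you need micromolar assay concentrations with little DMSO.

Make about 30 single-use aliquots, roughly 15 µL each in that example, in tightly capped low-binding tubes. Store them dark with desiccant at −20 °C, or preferably −80 °C for six months. Thaw one each week and discard leftover aqueous dilutions.

Assume it will stick to ordinary polypropylene once in buffer, as these conjugates are often lipophilic and losses matter most at nanomolar concentrations. Sticking is rarely a problem in neat DMSO. Use low-binding tubes and tips, minimise aqueous transfers, and dilute just before use. Adding 0.1% BSA helps if your assay allows it, but keep it constant because it can lower the free ligand concentration.

To check your plastic, pass a working dilution through three or four tubes and compare its fluorescence with an untransferred sample. Run a binding curve with the first aliquot too, as a reference for spotting later deterioration.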